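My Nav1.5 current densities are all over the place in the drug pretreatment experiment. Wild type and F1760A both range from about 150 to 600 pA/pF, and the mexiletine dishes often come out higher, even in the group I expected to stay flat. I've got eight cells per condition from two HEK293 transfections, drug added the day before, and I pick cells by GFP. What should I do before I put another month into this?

Make Y1767A your negative control, because mexiletine can still increase F1760A current. F1760 dominates acute block, but the overnight increase seems to depend more on Y1767, which the drug may contact during trafficking.

The scatter is most likely transfection variability. A fourfold range is ordinary for transient Nav1.5, and two transfections can't establish a modest drug effect. While making the mutant, I'd spend a week checking these, in order:

- Dishes and cell selection may differ. Plot density by transfection, recording time and GFP brightness. Then transfect one batch per construct, split it into vehicle and drug dishes, and record them blind and interleaved at the same age.
- Large currents may be escaping clamp, since 600 pA/pF is 9 nA in a 15 pF cell. Look for abruptly steep activation. Use about 15 to 20 mM external sodium, series resistance below 5 MΩ and 80% compensation.
- F1760A weakens mexiletine binding without eliminating it, so a lower dose may separate it from wild type. Compare acute block of both at your pretreatment concentration.

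Wash all dishes identically for about 30 minutes, hold near −140 mV and measure at a fixed time after break-in, so residual block and availability don't distort the comparison.

If the pilot looks cleaner, plan on five or six transfections with six to eight cells per condition, using transfection as the replicate. Test the genotype by treatment interaction on log densities. A rise in wild type with Y1767A flat supports a binding requirement without proving it, since the mutation could alter folding or gating, so check its baseline current and availability. If Y1767A also rises, even at lower doses, suspect an effect independent of that site. If scatter still dominates, move to stable inducible lines.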